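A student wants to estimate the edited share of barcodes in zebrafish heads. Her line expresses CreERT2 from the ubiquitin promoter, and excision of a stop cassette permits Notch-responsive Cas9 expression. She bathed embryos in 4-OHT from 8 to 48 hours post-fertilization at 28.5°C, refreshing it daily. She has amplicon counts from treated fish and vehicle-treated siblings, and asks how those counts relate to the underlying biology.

The usual approach is to induce once and count edited barcodes, and its possible flaw is that cells that never recombine look like cells that never signaled. We can derive when that matters.

Let S be the fraction of cells that signal during recording, R the probability that Cas9 is already unlocked, and C the probability of editing given both. Assuming recombination is independent of signaling, the edited fraction is approximately E = S × R × C.

If recombination proceeds at rate k while CreERT2 and drug coincide for time T, then R = 1 − exp(−kT).

With a heat-shock promoter, each shock probably contributes little to T. A few shocks leave R low, which is why such lines benefit from many short pulses in continuous 4-OHT.

Here the ubiquitin promoter supplies CreERT2 constantly. T already spans the drug treatment, and heat pulses would not lengthen it.

She should keep her ordinary induction and calculate E = edited reads / classifiable reads for each fish. She should report vehicle background and unmappable reads alongside it, and describe E as recorded Notch activity.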